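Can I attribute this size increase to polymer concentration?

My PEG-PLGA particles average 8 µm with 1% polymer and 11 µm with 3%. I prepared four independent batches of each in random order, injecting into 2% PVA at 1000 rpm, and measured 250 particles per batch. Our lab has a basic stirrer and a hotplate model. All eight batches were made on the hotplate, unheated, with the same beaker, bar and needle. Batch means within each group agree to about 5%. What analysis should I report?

An ordinary two-group comparison is right here.

A gap like this would be ambiguous if each concentration had been made on a different stirrer, since two models at one rpm setting can yield diameters about a third apart. All your batches came from one machine with the same beaker, bar and needle, so a difference between stirrers cannot explain the result. There is no reason to repeat anything on the basic model.

Take the natural log of each batch's mean diameter and run Welch's t-test with four values per group. Exponentiate the difference and its 95% confidence limits to obtain a size ratio, which will be near 1.4. Plot all eight batch means. The 250 particles improve the precision of each mean, but your sample size is still the number of batches.

Given the random order and small scatter, you can conclude that raising polymer concentration enlarged the particles under these conditions. That is also the expected direction. List the hardware and speed in your methods, and write it up.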